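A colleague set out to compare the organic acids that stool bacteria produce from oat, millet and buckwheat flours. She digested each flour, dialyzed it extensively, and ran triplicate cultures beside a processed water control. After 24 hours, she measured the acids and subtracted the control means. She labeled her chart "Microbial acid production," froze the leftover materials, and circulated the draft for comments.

The chart's label is not yet justified, because nothing shows where the cultures began. Flour digests can retain acids through extensive dialysis. If formate entered with the oat digest and was partly consumed, the remainder could still exceed the control, and her chart would display a loss as production. Agreement among triplicates would offer no protection, since all three received the same digest.

She should thaw the leftovers and assay each digest, the medium and the inoculum. Multiplying each component's concentration by its share of the culture volume, then summing, estimates a separate starting level for each flour and the control. She can then plot each flour's final-minus-starting change, less the control's change, with baselines and uncertainty alongside. How often carryover matters is not well established, and this check may show that hers is negligible.

If baselines cannot be recovered, the chart should show endpoint concentrations, state that carryover and production are inseparable, and omit any production ranking. Her next run should include a sample from every culture directly after inoculation.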